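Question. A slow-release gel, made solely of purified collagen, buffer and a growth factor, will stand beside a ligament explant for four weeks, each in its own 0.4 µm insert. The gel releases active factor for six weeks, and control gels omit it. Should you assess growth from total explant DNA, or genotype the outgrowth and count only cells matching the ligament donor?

Model answer. Exhaustion of the factor is no concern, since release outlasts the experiment.

The layout resembles long co-cultures, in which one compartment's inhabitants may colonize another and be counted as its growth. Fibroblasts from collagen-based tissues can cover a neighboring insert's specimen within about three weeks, by an unknown route. Findings vary among labs, so anyone using a living source should check for this.

That error requires a second supply of cells, however, and this gel contains none. Every cell on the explant must have come from the ligament, so genotyping would add nothing. Measure total DNA, outgrowth included, and compare it with that of size-matched explants kept beside control gels.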